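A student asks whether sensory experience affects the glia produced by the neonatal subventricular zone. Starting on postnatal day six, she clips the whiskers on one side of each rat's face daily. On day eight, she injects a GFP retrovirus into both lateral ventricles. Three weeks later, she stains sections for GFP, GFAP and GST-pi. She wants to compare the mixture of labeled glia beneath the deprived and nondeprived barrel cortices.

**1. Most people would first sample both sides equally and compare fate percentages. Is that suitable here?**

Yes. She should score matched sections blind, divide each cell type's count by that side's GFP total, and compare hemispheres within each rat. Ambiguous cells get their own category, and counts accompany the percentages.

**2. When would that approach mislead, and does her experiment qualify?**

It can mislead when virus is injected a couple of days after hypoxia-ischemia. That insult kills dividing progenitors, the virus's main targets, so the injured side tends to yield fewer labeled cells despite expanding stem cells. A larger share may then represent fewer cells. Whisker clipping changes sensory input without causing an ischemic lesion or acutely destroying those progenitors. She has no such founder shortage to budget for.

**3. What could she conclude if the oligodendrocyte share were consistently lower on the deprived side, with similar totals?**

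She could conclude that deprivation reduced the labeled cells' contribution of mature oligodendrocytes. Whether it affected fate choice, maturation or later survival would be a question for follow-up work.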